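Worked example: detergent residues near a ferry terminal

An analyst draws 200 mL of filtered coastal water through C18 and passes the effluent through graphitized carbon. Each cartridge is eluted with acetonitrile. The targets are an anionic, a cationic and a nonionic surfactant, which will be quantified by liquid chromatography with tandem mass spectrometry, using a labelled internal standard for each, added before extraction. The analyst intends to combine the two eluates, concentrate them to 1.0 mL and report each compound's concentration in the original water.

Whether eluates may be combined depends on how they will be measured. In dye colorimetry, anionic surfactants mask cationics, probably by pairing with them so that the dye cannot bind, and cationics exaggerate the cobalt thiocyanate response of nonionics. Because the two sorbents partly sort these classes, a colorimetric analyst should assay each extract for all three and sum the amounts afterwards.

Here, however, the compounds are identified by retention time and mass transitions. No dye has to bind, so those interferences do not arise, and the analyst can combine the eluates as planned.

The combined solution is evaporated and made up to 1.0 mL in a solvent suited to the chromatography. Each analyte's peak area is divided by that of its internal standard, and the ratio is read against the calibration curve to give the amount originally present. Dividing by 0.200 L gives the concentration in the water. The usual checks still apply: a procedural blank reveals contamination, and a spiked seawater sample confirms that the internal standards compensate for extraction losses and ion suppression.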